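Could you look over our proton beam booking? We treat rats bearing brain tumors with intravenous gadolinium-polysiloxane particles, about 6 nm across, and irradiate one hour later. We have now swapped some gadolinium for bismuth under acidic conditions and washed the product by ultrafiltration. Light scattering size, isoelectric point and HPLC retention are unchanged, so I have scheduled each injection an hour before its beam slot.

Hold the booking until you have a new time course. Washing can remove the smallest particles, and near the kidney's 6–8 nm filtration threshold, an extra nanometer or two may prolong circulation by hours. All three of your assays can miss that.

First, run both materials by Taylor dispersion with ICP-MS detection, fitting summed Gaussians to separate particles from fragments. Calculate D = r²t/(24σ²) from capillary radius, mean elution time and temporal variance. Diameter is kT/(3πηD), with thermal energy kT and viscosity η.

Whatever the sizes, give each material at the treatment dose to tumor-bearing rats. Sample at least three at 1, 4 and 24 hours and 7 days. Measure both metals in blood, tumor, kidney, liver, spleen, normal brain and other tissue in the beam path.

Book a time when blood and normal brain levels have fallen while the tumor remains loaded. Irradiating at peak uptake could amplify the dose to healthy tissue. Evidence for this shift comes from limited mouse work, so let your rats determine the delay.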